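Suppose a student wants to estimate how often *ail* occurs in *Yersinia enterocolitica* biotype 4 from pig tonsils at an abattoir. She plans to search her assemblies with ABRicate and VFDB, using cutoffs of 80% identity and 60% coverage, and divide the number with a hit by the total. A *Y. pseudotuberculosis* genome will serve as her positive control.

**1. If her control passes and her isolates show other virulence genes, can she count those without an *ail* hit as non-carriers?**

No. Using one VFDB version, this search misses *ail* across entire collections of biotype 4 carriers while detecting other genes. In practice it also finds *Y. pseudotuberculosis ail*. Her estimate could therefore be near zero even if nearly every isolate carried the gene.

**2. What would entitle her to rely on the search alone?**

She must run independently confirmed carriers of her own lineages, and a non-carrier, without altering the pipeline. Every carrier must give *ail*, and the non-carrier must not. A carrier giving *ystA* without *ail* exposes the miss, although it does not reveal why it happens. Other outcomes call for troubleshooting.

**3. How should she obtain her estimate without those controls?**

She should annotate the assemblies with Bakta 1.10.1 and extract *ail* by script, which recovers the overlooked carriers. She should then calculate prevalence from those calls and report her method, versions and thresholds.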